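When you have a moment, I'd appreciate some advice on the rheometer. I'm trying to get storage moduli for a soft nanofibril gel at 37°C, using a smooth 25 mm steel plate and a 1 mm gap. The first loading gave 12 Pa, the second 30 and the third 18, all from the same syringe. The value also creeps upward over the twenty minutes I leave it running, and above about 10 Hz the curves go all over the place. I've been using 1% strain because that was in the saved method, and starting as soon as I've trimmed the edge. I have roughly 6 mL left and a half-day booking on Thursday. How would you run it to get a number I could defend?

I'd switch to roughened plates, control evaporation and give every loading the same rest. Your scatter most likely comes from loading history and wall slip. The upward creep is probably the network rebuilding after shear, possibly with drying, while the mess above 10 Hz is almost certainly instrument inertia and can be excluded.

Use sandblasted or serrated surfaces on both sides, or stick on waterproof 600-grit sandpaper and re-zero at 37°C. Run the inertia calibration and keep the 1 mm gap. Each loading takes about 0.6 mL with trimming, so you have nine or ten. Dispense slowly without a needle, avoid bubbles, lower the plate gently, trim, and fit a solvent trap or ring the edge with light mineral oil.

Use the first loading to find the rest time, following G′ at 1 Hz and 0.5% strain until it changes by less than about 5% in ten minutes. Then sweep strain from 0.01 to 100%. Choose a strain well inside the flat region but above the torque floor. Your 1% may prove fine.

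On three to five fresh loadings, equilibrate to 37°C, pre-shear identically (try 10 per second for 30 seconds), rest for your chosen time, and sweep from 0.1 to 5 Hz. Skip the pre-shear if the gel is crosslinked or doesn't recover. If G′ never quite levels off despite a sealed edge, read at a fixed time, such as 30 minutes. Allow about 40 minutes per loading.

Finally, run one at a 0.5 mm gap, since a clear difference suggests remaining slip or confinement of fibril clumps. If the torque is too low, a 40 mm plate gives about four times the signal, but needs 1.3 mL per loading, so decide after the first run.

Report mean G′ and G″ at 1 Hz with standard deviations, stating the geometry, strain, pre-shear and rest time. Agreement within 10 to 20% would be respectable for a gel this soft.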